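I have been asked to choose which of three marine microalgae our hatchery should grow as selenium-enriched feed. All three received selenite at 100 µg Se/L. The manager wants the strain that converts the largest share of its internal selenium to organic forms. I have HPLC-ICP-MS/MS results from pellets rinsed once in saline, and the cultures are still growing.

That single saline rinse worries me. It can leave surface selenite that reads as intracellular, so a good converter with a sticky surface could rank last. Before choosing, I will centrifuge fresh cells and give them three cold centrifugal washes in isotonic saline containing 25 mM phosphate, which removes more selenite while largely sparing organic selenium. Few species have been checked, so I will compare each strain's extracts after one, two and three washes, with and without phosphate. I will rank them once selenite per cell plateaus and organic peaks hold steady.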